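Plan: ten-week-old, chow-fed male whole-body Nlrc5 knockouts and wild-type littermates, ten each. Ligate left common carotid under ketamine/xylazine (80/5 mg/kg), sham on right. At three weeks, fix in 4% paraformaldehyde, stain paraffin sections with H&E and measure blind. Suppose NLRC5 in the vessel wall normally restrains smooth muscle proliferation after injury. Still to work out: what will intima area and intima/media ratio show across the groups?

I start with what ligation does: it stops flow, and over three weeks smooth muscle cells migrate inward and proliferate to form a neointima. Removing a brake on that proliferation should enlarge the lesion.

My main hesitation is that the knockout is body-wide. NLRC5 drives MHC class I expression, especially in lymphocytes, so its loss could alter CD8 T cell and NK cell behaviour. To cancel the wall effect, that would have to suppress lesion growth substantially. But these mice retain some class I expression, and this is a sterile, smooth-muscle-rich lesion in chow-fed animals, with no graft antigen or hyperlipidaemia driving it. I can see immunity changing the size of the difference, but have little reason to expect reversal.

I also wonder whether medial thickening could hide the effect in the ratio. The media would have to grow proportionally as much as the intima, which is unlikely when the intima starts near zero and accumulates the migrating cells. Lesions do taper away from the ligature, so I would compare sections at matched distances.

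I expect ligated knockout arteries to have both a larger intima area and a higher intima/media ratio than ligated wild-type arteries, which should show a more modest neointima. The right sham arteries should have essentially no neointima and ratios near zero in both genotypes, despite carrying extra flow. That pattern would fit the proposed role, although this knockout alone would not identify the responsible cell type.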